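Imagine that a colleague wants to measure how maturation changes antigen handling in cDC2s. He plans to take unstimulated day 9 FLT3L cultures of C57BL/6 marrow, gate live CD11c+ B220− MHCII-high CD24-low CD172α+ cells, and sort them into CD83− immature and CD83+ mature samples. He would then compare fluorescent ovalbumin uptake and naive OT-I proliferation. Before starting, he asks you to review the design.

The CD83− part of this gate can contain two kinds of cell: immature cDC2s and CD115+ CX3CR1+ DC-lineage precursors. The precursors can amount to half of the entire gate, and his design would send them into the immature tube. Since they take up more ovalbumin than cDC2s and prime naive T cells poorly, he could obtain a convincing picture of maturation while assigning their behaviour to immature cDC2s.

He should add CD115 and CX3CR1, select cells negative for both, and only then divide by CD83. Each of these three markers needs a fluorescence-minus-one control. Any double-positive cells can go into a third tube, with their frequency recorded.

For priming, he should pulse with 100 µg/mL ovalbumin for 30 minutes at 37°C, wash, stain and sort. Each fraction is then titrated against 25,000 labelled naive OT-I cells for three to five days.

He can expect the mature cells to prime CD8 cells much better than the immature ones. His conclusions about maturation should come from comparing the two CD115− CX3CR1− fractions.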